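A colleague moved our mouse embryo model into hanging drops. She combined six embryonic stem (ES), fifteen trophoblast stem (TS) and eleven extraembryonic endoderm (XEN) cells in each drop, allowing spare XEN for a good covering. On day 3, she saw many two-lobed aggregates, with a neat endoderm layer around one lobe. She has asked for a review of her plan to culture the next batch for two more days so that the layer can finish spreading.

Most people would wait longer or add still more XEN, but neither is likely to help. Sorting is largely over within a day, and the covered lobe is probably ES that has been sealed away from TS. XEN adheres to ES more strongly than TS does, and eleven cells can occupy that surface in a drop just as in a microwell. With about five, part of it stays bare, TS attaches, and XEN can later extend over both.

She should first stain all three lineages to identify the lobes. She should then set up drops with four, five, eight and eleven XEN cells, keeping six ES and fifteen TS throughout. On day 1, a partial cap over ES is fine, while a closed shell signals too much XEN. On day 3, she should count successes only where ES directly touches TS and XEN surrounds the pair.

The cutoff is uncertain and other labs have had mixed results, so her own series must confirm this explanation. Even at the best dose, expect only a minority to form correctly.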